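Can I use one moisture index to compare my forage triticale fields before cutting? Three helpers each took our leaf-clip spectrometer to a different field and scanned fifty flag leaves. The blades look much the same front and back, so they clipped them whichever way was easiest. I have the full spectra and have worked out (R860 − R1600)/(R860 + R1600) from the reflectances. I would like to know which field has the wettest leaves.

"Whichever way was easiest" is the worry. In wheat, undersides reflect more near-infrared and less around 1600 nm, so your index reads wetter there, even though the strong water bands favour the top. Structure or composition is probably responsible, so your field ranking could reflect your helpers' habits.

Triticale needs its own check. Scan some leaves on both sides in each field and test the paired index differences. If they differ, rescan on one side, or fit the PROSPECT model for equivalent water thickness, confirming that it agrees between sides.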